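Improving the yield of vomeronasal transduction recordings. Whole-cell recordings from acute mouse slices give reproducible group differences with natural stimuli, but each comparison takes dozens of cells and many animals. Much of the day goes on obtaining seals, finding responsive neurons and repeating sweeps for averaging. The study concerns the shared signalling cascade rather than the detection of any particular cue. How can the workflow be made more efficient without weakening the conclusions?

Since any cue will do, I would first try a stimulus that needs less averaging. Dilute urine evokes only a few picoamps at −70 mV, close to the noise, whereas 5 s pulses of 10 nM 17β-estradiol 3,17-disulfate (E1050) can evoke several hundred. That size is not well established, so check it with your own mice and internal solution. Responders are much rarer, perhaps one in ten at best, so locate them in the apical layer by calcium imaging before patching. They are V1R neurons, so keep natural stimuli for conclusions about basal V2R cells.

Large currents still vary between cells, so also consider moving the main group comparison to a population measurement. My choice would be the electrovomeronasogram, a field potential recorded from the exposed epithelial surface. It sums transduction currents from many neurons, needs no seals, and can give a dose-response and adaptation series from each animal. Use a broad stimulus, such as pooled male and female urine at about 1:100, aliquoted from one batch. Amplitude also depends on neuron density and electrode position, so standardise the site and check the histology.

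Calcium imaging in slices is better if you need to distinguish fewer responders from smaller responses. GCaMP or a loaded dye lets you follow a hundred or more neurons at once, with high potassium at the end to confirm viability. The signal is indirect, but patching known responders removes most of the searching. Keep the unselected imaging data for estimating response rates.

When patching, you can also bypass receptor selectivity with a diacylglycerol analogue such as OAG or SAG, at roughly 50 to 100 µM, which should recruit TRPC2 in far more cells. Photoswitchable diacylglycerols give faster, repeatable activation, but need more setting up. Both skip the receptor, G protein and PLC, so they will miss an upstream defect. That also helps locate your effect: a difference seen with urine but not diacylglycerol points upstream of the channel. Include vehicle controls and, ideally, TRPC2 knockout tissue.

Before switching, confirm that the new stimulus or assay reproduces one established difference. Use your existing data to see how few sweeps give the same estimate, and whether variation lies mainly between cells or animals. Treat the animal as the unit of replication, and use one VNO for population recording and the other for slices where the dissection allows.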